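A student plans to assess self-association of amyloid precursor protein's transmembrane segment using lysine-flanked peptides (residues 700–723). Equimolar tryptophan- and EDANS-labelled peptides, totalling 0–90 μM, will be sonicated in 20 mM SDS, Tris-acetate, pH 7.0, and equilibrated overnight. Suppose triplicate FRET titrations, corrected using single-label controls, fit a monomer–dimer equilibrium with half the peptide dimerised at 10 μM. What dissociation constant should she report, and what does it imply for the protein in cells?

At 10 μM total peptide, half dimerised means 5 μM free monomer and 2.5 μM dimer. The dissociation constant is [monomer]²/[dimer], or 25/2.5 = 10 μM.

Could SDS create this association by crowding peptides into shared micelles? At 20 mM it provides roughly 250–300 μM micelles, or about one peptide per 25–30 micelles at the midpoint. Chance sharing would involve only a few percent of the peptide, far short of half. SDS also tends to weaken transmembrane helix contacts, so a real preference for pairing is the reasonable reading. The number is specific to these conditions, because the peptide's effective concentration depends on the amount of detergent, and it cannot be transferred directly to a bilayer.

She should report an apparent dissociation constant of about 10 μM in 20 mM SDS at pH 7.0. The segment can dimerise on its own and so could help the full-length protein pair in cells, although the fraction paired there will depend on its local density, lipids and other domains.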